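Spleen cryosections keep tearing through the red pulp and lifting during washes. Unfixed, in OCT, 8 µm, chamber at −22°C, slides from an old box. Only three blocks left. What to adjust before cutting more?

Warm the chamber to about −15°C and get fresh, positively charged slides. Spleen is brittle at −22°C, which probably explains the tearing, and old slides often lose their adhesion.

Let one block equilibrate for 30 minutes, fit a new blade, and check the anti-roll plate for nicks. Cut slowly and evenly at 10 µm, returning to 8 µm once sections are intact. If they still shatter, warm by another degree or two, or briefly touch the block face with a gloved thumb. If they wrinkle or smear, go colder. A tear that moves when you shift the blade sideways comes from the blade.

Collect onto room temperature slides and air dry for an hour. If your antigens allow, fix in cold acetone for 10 minutes and dry again. For fluorescent proteins, formaldehyde is the better choice. Wash by gentle immersion, with little or no detergent, and never pipette directly onto the tissue.

Practise on spare spleen if you can, then take a few sections from one block through a mock stain before touching the other two. If cracks persist at every temperature, suspect freezing damage and use adhesive tape transfer. Cover the cut faces with OCT before returning the blocks to −80°C so they don't dry out.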